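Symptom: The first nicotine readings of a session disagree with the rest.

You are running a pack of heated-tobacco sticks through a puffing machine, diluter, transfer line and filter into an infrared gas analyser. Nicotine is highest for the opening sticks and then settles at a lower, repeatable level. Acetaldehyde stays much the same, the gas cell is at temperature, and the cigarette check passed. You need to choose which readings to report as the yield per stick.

Likely cause: Residue in the line and filter is absorbing nicotine and letting it go slowly. Reporting the settled level would build that loss into your answer. Neither a hot cell nor a good cigarette check rules this out.

Diagnosis: Overlay nicotine and acetaldehyde for at least ten sticks. Peaks that coincide at first and then separate, with nicotine falling behind, point to deposits.

Remedy:

1. Wash and shorten the line, replace the filter, and increase dilution if sample flow sags, keeping nicotine quantifiable.
2. Count from stick one, and stop before nicotine slips later or drops. Try three or four sticks.
3. Integrate each background-corrected mass concentration through its tail, and multiply by total diluted flow at the same temperature and pressure.
4. Clean and repeat. Quote the mean and spread of the run averages, and your stopping rule.

Confirmation: Cleaning should bring back the original height and timing. Puff air alone to expose carryover, and cross-check yields with pads and chromatography. The onset is poorly characterised, so establish it on your own rig.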